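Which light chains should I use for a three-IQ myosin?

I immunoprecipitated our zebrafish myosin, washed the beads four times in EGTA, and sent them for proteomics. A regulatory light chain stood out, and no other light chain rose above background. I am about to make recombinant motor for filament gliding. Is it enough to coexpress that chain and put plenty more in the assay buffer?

Best answer: People usually assign every site to the top hit, but washed beads mainly report which chain lets go most slowly. Calmodulin might occupy two of your three sites during motility in EGTA and still wash away completely.

Compare pulldowns in 1 mM calcium and 1 mM EGTA. Whatever appears, coexpress calmodulin too, then titrate it (0–10 µM) and regulatory chain into EGTA gliding assays, alone and combined. If calmodulin accelerates gliding and surplus regulatory chain undermines that gain, provide the regulatory chain through coexpression only and keep calmodulin saturating.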